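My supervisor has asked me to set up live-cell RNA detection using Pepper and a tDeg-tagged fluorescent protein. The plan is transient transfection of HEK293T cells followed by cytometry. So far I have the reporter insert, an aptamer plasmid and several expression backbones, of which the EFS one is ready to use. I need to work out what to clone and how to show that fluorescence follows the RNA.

Convenience shouldn't pick my promoter. Too little reporter limits signal, while too much apparently outruns degradation and glows without Pepper. Even EFS can land too high, leaving bright controls and roughly twofold activation. I'll start with UbC, expecting about tenfold, alongside weaker miniCMV, expecting about sixfold. For each, I'll divide mean fluorescence with Pepper by the mean without, matching aptamer expression and timing. The winner needs the best ratio, a nearly dark control and usable brightness. Those estimates are thinly supported, so my own comparison decides.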